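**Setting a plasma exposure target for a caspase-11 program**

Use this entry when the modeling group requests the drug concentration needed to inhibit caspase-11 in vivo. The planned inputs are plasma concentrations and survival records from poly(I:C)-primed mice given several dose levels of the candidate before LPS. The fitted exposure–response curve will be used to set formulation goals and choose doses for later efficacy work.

1. **Accept survival data only from a challenge that is lethal without TLR4.** Under about 25 mg/kg LPS, primed mice are protected by loss of TLR4. A curve fitted there may describe the exposure needed to block that receptor, and every later dose would inherit the error. Exclude microgram-per-kilogram Opti-MEM challenges for the same reason.

2. **Start from the reference regimen.** Administer low-molecular-weight poly(I:C) at 10 mg/kg and, after seven hours, LPS at 25 mg/kg in PBS. Both injections are intraperitoneal. This kills *Tlr4*−/− mice in the C57BL/6 colony where the threshold was defined.

3. **Qualify it locally.** Colony, LPS lot and priming schedule could alter the dose required. In small matched groups, look for consistent progression to humane endpoints in both wild-type and *Tlr4*−/− mice, with a better outcome in *Casp11*−/− mice than in wild type. Escalate and retest whenever the *Tlr4*−/− mice recover. If no dose passes, derive the exposure target from a direct measure of target engagement.

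4. **Design around a low ceiling.** Expect survival of only about 25% in *Casp11*−/− mice. Choose group sizes accordingly, and do not fix the model's maximum at 100%, which would treat full inhibition as a weak response. Keep the LPS dose even though a lower one would give a wider range.

5. **Include the controls that make the curve interpretable.** Test the candidate, vehicle and an inactive analog in wild-type and *Tlr4*−/− animals. Protection that persists in the knockouts shows an action beyond TLR4 blockade. Assigning that action to caspase-11 additionally requires binding or enzyme data.

6. **Fit lasting survival.** Extend observation beyond 48 hours, because TLR4 still quickens death and an early cutoff counts delay as benefit.

7. **Release the estimate with its conditions.** Once these requirements are met, send the modelers the exposure target together with the LPS dose and knockout outcomes that support it.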